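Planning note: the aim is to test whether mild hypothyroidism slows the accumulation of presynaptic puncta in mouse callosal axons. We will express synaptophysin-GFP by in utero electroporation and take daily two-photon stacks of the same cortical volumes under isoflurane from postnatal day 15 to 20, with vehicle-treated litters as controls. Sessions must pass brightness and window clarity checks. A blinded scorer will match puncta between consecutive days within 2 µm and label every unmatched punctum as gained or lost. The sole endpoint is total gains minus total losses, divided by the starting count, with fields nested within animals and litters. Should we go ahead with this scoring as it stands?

Matching puncta within a fixed distance works best when axons are stable and boutons stay put between sessions. Between postnatal days 15 and 20, the cortex is still maturing and synaptophysin-labelled vesicle clusters can move. A persistent punctum could easily shift more than 2 µm and be scored as one loss and one gain, inflating apparent turnover, perhaps unequally between groups.

The effect on the endpoint follows from the arithmetic. Suppose one session contains A puncta, the next contains B, and M pairs are matched. Gains are B − M and losses are A − M, so gains minus losses equals B − A, whatever the value of M. Summed over all five intervals, the intermediate counts also cancel. The endpoint is therefore the final count minus the starting count, divided by the starting count. Missed matches and mistaken pairings leave it unchanged.

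What can still matter is an error in the counts themselves. Changing fluorescence or a clouding window could alter detection, but sessions must already pass brightness and clarity checks, and the scorer is blinded. Tissue growth could carry some puncta across the volume boundaries, but the same volumes are revisited and the fastest brain expansion is over by this age, so a treatment difference from that source should be small. Repeated isoflurane may affect synapse development, but controls receive the same exposure, making this a fair comparison under those imaging conditions. Correlation among fields and littermates is handled by the stated nesting.

The matching rule would put separate claims about formation, elimination or lifetime at risk, but it poses no risk to net accumulation, which is the sole endpoint. The scoring should go ahead as it stands.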